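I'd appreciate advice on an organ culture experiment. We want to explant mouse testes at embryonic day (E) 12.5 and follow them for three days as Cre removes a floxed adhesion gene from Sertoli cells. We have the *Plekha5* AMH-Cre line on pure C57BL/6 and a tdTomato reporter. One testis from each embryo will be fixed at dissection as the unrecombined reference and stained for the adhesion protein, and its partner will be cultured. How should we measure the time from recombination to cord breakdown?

Reporter activation, excision of a target gene and disappearance of its protein are separate events, so finding the protein at dissection cannot show that Cre is still inactive. On a mixed C57BL/6–129 background, your driver turns on ROSA26-YFP in essentially all Sertoli cells by E12.5, earlier than expected. With floxed *Nr5a1*, those cells still hold the protein at E12.5 and lack it at E13.5. Your clock may therefore be running before the testis reaches the dish.

Results differ among labs, and that schedule isn't established for your background, reporter or target, so measure it in your own material.

1. **Test the reference stage first.** Collect E12.5 and E14.5 testes with Cre, tdTomato and wild-type target alleles. Stain for the reporter and a Sertoli marker, and compare the fraction of Sertoli cells labeled. If even some are labeled at E12.5, Cre has acted before culture, and the fixed partner cannot be called unrecombined.

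2. **Decide whether you need the onset.** Complete labeling at dissection tells you only that recombination happened by then. To bracket it, you need a younger stage without label. Try E11.5 and adjust according to what you see, as it could be positive too. Expect Sertoli cells that are only starting to differentiate, with no cords to find them by.

3. **Follow the protein on its own schedule.** Co-stain for the adhesion protein and tdTomato at dissection and on each day of culture, alongside Cre-positive explants with wild-type target alleles. Take the day of loss from these stains instead of borrowing the one-day gap seen with NR5A1.

4. **Name the starting event accurately.** Use the reporter for statements about Cre activity and the antibody for statements about protein loss.

Build the experiment on the assumption that Cre is active at dissection. If step 1 bears that out, call the fixed testis "start of culture" and time cord breakdown from the protein loss you observe.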